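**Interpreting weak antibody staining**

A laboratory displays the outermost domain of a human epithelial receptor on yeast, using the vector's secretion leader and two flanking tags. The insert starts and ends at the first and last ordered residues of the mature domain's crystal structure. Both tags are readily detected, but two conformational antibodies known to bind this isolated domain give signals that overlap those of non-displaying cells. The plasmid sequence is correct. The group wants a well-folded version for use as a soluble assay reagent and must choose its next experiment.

Tag signals arise from any fusion that reaches the cell wall, whereas conformational antibody signals arise only from molecules that have also folded properly. Both kinds of signal can collapse when an insert includes a native signal peptide or a hydrophobic membrane-proximal stretch outside the fold. Where such segments are present, trimmed constructs should be compared before the fold is blamed.

This insert, however, contains only the ordered residues of the mature domain. It has no extra segment at either end, and further cutting would remove part of the structure. The ordinary reading therefore applies: the protein reaches the surface, but much of it is probably misfolded. The laboratory should keep its boundaries and select for better folding.

1. Establish the baseline in three independent inductions. Set voltages with a separate, well-displayed control, and record geometric mean fluorescence for both tags and both antibodies. The N-terminal tag reports total display, and the C-terminal tag reports full-length display.
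2. Mutagenize the existing insert at about three nucleotide changes per gene. A few substitutions can be enough to improve an unstable fold.
3. Stain the library with one conformational antibody and for the C-terminal tag. Collect cells with high binding relative to display, since tag brightness alone would also reward abundant misfolded protein.
4. Retest individual clones, dividing each geometric mean by the parent's. Binding may rise much more than display, although the gain must be measured for each target.
5. Stain hits with the antibody that was not used for sorting. Improvement with both argues against a change that merely favors one epitope.
6. Heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them, and stain. Binding should fall with heating, and the curves allow variants to be compared.
7. Produce the best variants in soluble form and run size-exclusion chromatography, because good surface staining does not rule out aggregation in solution.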